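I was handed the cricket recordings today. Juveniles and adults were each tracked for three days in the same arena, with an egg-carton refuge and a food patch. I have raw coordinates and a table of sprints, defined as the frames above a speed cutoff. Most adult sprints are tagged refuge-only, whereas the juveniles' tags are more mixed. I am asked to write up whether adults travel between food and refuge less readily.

These tags only tell me where the crickets were fast. An adult could walk off the food, accelerate near the refuge and be tagged refuge-only despite making the whole crossing. I need the surrounding track before I compare routes.

I'll merge fragments of single sprints and keep those boundaries for counts and kinematics. Then I'll add 1 s at each end and label both versions refuge, food, both or neither. Each version gets a multinomial model with age × day and per-cricket intercepts and day slopes. I'll report both sets of predicted probabilities and read direction from the order of visits.

I have no evidence that a second suits crickets. I'll check when sprint-aligned speed settles to baseline, watch some clips, and rerun at half and double the margin. Longer paths touch more zones anyway, so I also need equally long non-sprint windows matched for cricket, session period and starting zone. Overlaps with neighboring sprints get flagged.

If the age gap disappears, adults may simply sprint at a different point along the same route.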